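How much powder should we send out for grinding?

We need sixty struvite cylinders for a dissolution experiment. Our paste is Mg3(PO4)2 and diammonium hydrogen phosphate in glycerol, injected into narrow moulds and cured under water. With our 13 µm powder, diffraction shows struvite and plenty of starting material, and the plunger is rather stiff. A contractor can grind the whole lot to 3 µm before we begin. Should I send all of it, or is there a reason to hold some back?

Sending everything could leave you reporting dissolution rates for "struvite" cylinders that contain hardly any. Your paste gets its water only by exchange with the bath, and fines seem to choke that supply, even in narrow moulds. This favours the monohydrate dittmarite over the hexahydrate struvite. You should expect no extra conversion, and the plunger force could roughly double.

Send about a quarter, to be wet-milled in ethanol to 3–4 µm and dried. Try one part of that with three parts existing powder. The blend should flow much more easily, probably through better packing. Keep salt content and powder-to-liquid ratio unchanged, measure plateau force in your syringe, and reduce the fines as far as handling permits. If you can tolerate the present stiffness, coarse powder alone should give the most struvite.

Evidence beyond one recipe is lacking, so cure a few pilot cylinders first. Quantify struvite, dittmarite, newberyite and residual powder by Rietveld refinement on days three and seven. Then cast your sixty from fresh paste and report their composition alongside the dissolution rates.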